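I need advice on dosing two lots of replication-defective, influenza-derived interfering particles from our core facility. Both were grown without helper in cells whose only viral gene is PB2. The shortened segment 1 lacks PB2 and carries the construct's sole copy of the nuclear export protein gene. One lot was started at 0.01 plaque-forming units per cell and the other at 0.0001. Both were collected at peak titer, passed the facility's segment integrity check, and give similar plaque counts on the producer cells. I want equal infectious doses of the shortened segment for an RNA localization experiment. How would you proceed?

I would dose both lots by their plaque titers.

The thing to check with particles from complementing cells is whether they can grow without the segment you care about. When a shortened segment 1 encodes nothing necessary and the cells provide PB2, they can. Particles lacking it then spread during very low multiplicity production, where co-infection seldom restores it. Such a lot may have a normal titer with much less interfering RNA.

In your construct, that segment is the only source of nuclear export protein, which is essential and which the cells do not make. A particle without the segment cannot sustain growth or form a plaque alone. The requirement holds at both production multiplicities, so your plaque counts do report infectious units carrying the segment.

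The plan is the standard one.

1. Divide both lots into single-use aliquots and store them together, so that freezing and thawing affect them equally.
2. Titer one thawed aliquot of each on the producer cells in the same session, with at least three replicate dilution series.
3. For wells with clearly separated plaques, divide the count by the inoculum volume in mL and by the dilution fraction. Average the results for each lot. Differences of 40–50% can come from the assay itself.
4. Multiply the number of cells in your imaging dish by the desired plaque-forming units per cell. Divide by the titer to get the volume of each lot.
5. Bring the inocula to the same volume, apply them for the same time, and include a mock-treated dish.
6. Fix and stain the dishes together, and record which lot went into each.

There is no reason here to reject the 0.0001 lot or commission a screen of production multiplicities. Revisit the question if you move to a construct, or a cell line, in which the export protein comes from somewhere else.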